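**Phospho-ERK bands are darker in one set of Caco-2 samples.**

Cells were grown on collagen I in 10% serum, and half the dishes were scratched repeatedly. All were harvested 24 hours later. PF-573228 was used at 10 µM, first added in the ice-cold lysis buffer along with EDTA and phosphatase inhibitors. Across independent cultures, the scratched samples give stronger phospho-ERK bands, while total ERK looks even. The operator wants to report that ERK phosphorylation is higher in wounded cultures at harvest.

A phospho-ERK band reflects the balance of kinase and phosphatase activity in the cells up to the moment of lysis. A drug given during culture can shift that balance in unexpected directions. Living Caco-2 cells exposed to PF-573228 can show elevated phospho-ERK at both one and 24 hours, even as FAK-pY397 and migration decrease. Other cell types show a drop or no response, so experiments that treat cultures need their own early and late checks.

Here the compound first met the samples during lysis. The cells had no opportunity to respond to it, and cold buffer with EDTA suppresses further kinase activity. A drug-induced rise therefore does not explain these bands. Use ordinary densitometry.

1. Choose an unsaturated exposure within the linear range of detection, with scratched and unscratched samples from each experiment on the same membrane.
2. Measure the phospho-ERK and total ERK bands, subtracting local background in the same way for every lane.
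3. Inspect a total-protein stain to confirm even loading and transfer. Rerun any sample whose bands are distorted by a bubble or smear.
4. Divide phospho-ERK by total ERK for each sample.
5. Divide each scratched ratio by the unscratched ratio from the same experiment to obtain the fold change.
6. Compare the log-transformed phospho/total ratios with a two-sided paired test, counting independent cultures as replicates. Repeated lanes from a single lysate count only once.
7. Report the fold change, its confidence interval and the harvest time.

If the numbers support what the eye sees, conclude that wounded cultures have higher ERK phosphorylation at 24 hours. The claim concerns that moment alone, so one harvest is enough. There is no need for an inhibitor dose series, a second compound or a knockdown.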